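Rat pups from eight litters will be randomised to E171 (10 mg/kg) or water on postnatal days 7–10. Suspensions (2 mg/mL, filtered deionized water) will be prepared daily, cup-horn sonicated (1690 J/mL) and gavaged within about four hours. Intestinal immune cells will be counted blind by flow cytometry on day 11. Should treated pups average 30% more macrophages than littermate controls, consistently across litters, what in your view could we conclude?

Let's start with what the comparison buys us. Randomised littermates share a dam and a cage, both groups get gavaged, and the counting is blind. A difference that recurs across eight litters is therefore hard to blame on maternal effects or handling.

Now we follow the suspension. Could it clump during those four hours, so that later pups get larger aggregates? It could, but salts are a major driver of titanium dioxide aggregation, and we have freshly sonicated particles in deionized water. Any drift is likely to be modest beside what happens when they meet stomach acid, salts and milk. To undermine the result, settling would have to remove much of the dose, and that would tend to weaken an effect. Clumping might add variation among treated pups, but it gives us no route to a spurious increase over water. Mixing before each draw is enough.

Next we follow the cells. Macrophages that swallow titanium dioxide can show more side scatter, so could we be seeing a gating shift? We would need enough cells crossing a boundary to add nearly a third to the count. That seems unlikely with macrophages identified by surface markers and only a small fraction of an oral dose entering the tissue. Heavily loaded cells would, if anything, tend to leave a tight scatter gate and be undercounted.

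So we can conclude that oral E171, prepared this way and given at 10 mg/kg on days 7–10, increased the intestinal macrophages measured on day 11 by about 30% relative to water. That is a reasonable causal reading. The count alone does not tell us whether the cells were recruited or multiplied locally, whether they are inflammatory, or whether the change lasts or does harm.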